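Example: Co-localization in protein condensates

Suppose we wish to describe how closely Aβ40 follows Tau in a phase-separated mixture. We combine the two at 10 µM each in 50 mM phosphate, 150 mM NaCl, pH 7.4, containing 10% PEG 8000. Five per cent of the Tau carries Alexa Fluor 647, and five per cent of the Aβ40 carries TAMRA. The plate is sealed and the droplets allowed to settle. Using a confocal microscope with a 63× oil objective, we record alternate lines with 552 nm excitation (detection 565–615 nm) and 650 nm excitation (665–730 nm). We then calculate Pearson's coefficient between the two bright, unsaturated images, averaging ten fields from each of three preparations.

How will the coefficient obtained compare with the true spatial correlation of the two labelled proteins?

Your labelled proteins end up in droplets, in solution or on the plate. Losses to the walls change the sample, but the images still report what remains in the field, so the question is whether the light faithfully follows it.

Leakage between channels could manufacture correlation, particularly if Aβ40 were barely enriched in bright Tau droplets. However, your lines are excited separately. TAMRA absorbs essentially nothing at 650 nm, and although 552 nm weakly excites Alexa Fluor 647, that dye emits almost nothing at 565–615 nm. Leakage would need to rival the real contrast and should be far below it.

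TAMRA's energy could also pass to Alexa Fluor 647 inside droplets, dimming Aβ40 just where Tau is concentrated. Yet even at roughly 1 mM Tau, 5% labelling gives only 50 µM acceptor, with a spacing of about 30 nm, well beyond efficient transfer. Direct binding would likewise put only a small minority of donors beside an acceptor. Dimming of a few per cent hardly affects Pearson's coefficient, which ignores overall intensity scale.

Finally, photons become pixels, where noise and misregistration lower correlation. Bright images, settled droplets and line-by-line switching keep both small for droplets well above the resolution limit.

Your coefficient should therefore closely match the true spatial correlation of the labelled proteins at optical resolution, probably falling slightly below it through noise. A high value would reflect real sharing of droplets, though it would not establish molecular binding.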